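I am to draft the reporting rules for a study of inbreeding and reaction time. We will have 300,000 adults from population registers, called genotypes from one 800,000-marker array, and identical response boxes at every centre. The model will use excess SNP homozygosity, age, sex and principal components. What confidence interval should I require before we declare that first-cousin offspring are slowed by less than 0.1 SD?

Timing differences between devices would be most reviewers' first thought, but the response boxes are identical. I am more uneasy about putting a ceiling on an effect using an imperfect gauge of its cause. When a gauge wanders for reasons that don't touch the outcome, the estimate and its interval both contract towards zero. The interval describes sampling error and gives no warning of that contraction.

My gauge is homozygosity at common SNPs, much of which is fortuitous in a general population. The cause is probably rare recessives made homozygous by shared ancestry. If only a third of my predictor's variance reflects that, a real slowing of 0.15 SD would appear as 0.05, and we might confidently rule out an effect that exists. Recruiting more people would only make us surer.

The rule therefore needs to be written for F_ROH. I will specify runs of homozygosity over 1.5 Mb, called without imputation or pruning, with each person's summed kilobases divided by 3,000,000. Its superiority hasn't held in every laboratory's hands, so I will also require the two measures' variance ratio and a model containing both, in which any effect should fall mainly on F_ROH if rare variants are responsible. We will claim a slowing below 0.1 SD only if the upper 95% limit of the F_ROH slope, fitted without the other measure and multiplied by 0.0625, lies below it.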